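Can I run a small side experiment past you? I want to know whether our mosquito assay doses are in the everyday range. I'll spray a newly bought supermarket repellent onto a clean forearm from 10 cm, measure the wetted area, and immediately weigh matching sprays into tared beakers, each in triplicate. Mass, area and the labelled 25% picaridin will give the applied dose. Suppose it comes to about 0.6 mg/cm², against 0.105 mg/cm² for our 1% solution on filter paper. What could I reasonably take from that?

I'd take it that your assay dose is on the modest side of everyday use, about a sixth of a fresh spray. Working backwards, 0.6 mg/cm² of picaridin means 2.4 mg/cm² of product, which is a believable, generous coating. I did wonder about solvent evaporating before weighing, or the beaker catching spray that skin wouldn't retain. But at 10 cm, with immediate weighing, I'd roughly expect errors of a few tens of percent at most, nowhere near sixfold. Paper and skin release picaridin differently, so describe it as a comparison of applied dose. On that basis, your 1% isn't excessive, and about 6% at the same volume would match the spray.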